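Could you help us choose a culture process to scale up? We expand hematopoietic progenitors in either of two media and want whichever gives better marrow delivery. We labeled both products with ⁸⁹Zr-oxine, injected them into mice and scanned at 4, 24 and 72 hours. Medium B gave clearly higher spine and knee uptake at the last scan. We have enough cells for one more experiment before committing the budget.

Hold off on choosing B. If its cells die sooner, they will shed more zirconium, which accumulates in bone and could make the worse product win. Dead-cell controls would flag this without cleaning up your comparison.

1. Get approval to give deferoxamine at 50 mg/kg intramuscularly, alternating legs. Begin 30 minutes before infusion and repeat three times daily through 72 hours, since leakage never pauses and bone holds zirconium tightly. This step matters most.
2. Include unchelated mice for each medium. The gap estimates removable background and should be small at four hours, widening later.
3. Verify that each product retains label equally in drug and buffer, including long exposures, against detergent-lysed cells.
4. Give free ⁸⁹Zr with and without deferoxamine to gauge what escapes clearance.
5. At necropsy, count marrow apart from bone.

Rank the media by marrow signal under chelation, which real homing should survive. Engulfed debris can retain label, so this does not prove viability. The regimen rests on limited mouse work, so pilot it, and check that iron depletion does not alter your progenitors' behavior.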